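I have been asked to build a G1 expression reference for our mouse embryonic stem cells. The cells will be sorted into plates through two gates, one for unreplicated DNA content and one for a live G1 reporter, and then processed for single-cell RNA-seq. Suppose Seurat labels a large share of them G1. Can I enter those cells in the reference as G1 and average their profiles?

When would a pile of G1 labels mislead me? Seurat uses no G1 markers and simply gives that name to any cell with negative S and G2/M scores. This goes wrong for DNA-confirmed S-phase CBMS1 mouse stem cells analyzed on their own. Most get called G1 despite partly copied genomes, and the handful called S or G2/M are in early or late S. With such a sample I would believe the DNA, and I could order the cells using genes fitted against their replicated fraction.

My gates select something else. Every collected cell must have unreplicated DNA content and also show the G1 reporter signal. Those two measurements establish phase before any RNA is scored, so a G1 label here agrees with independent evidence. There is no conflict to resolve, and no progression through S to reconstruct, so paired DNA sequencing isn't needed for this job.

I'll run normal quality control, record the two gates as the basis for the phase assignment, and average the G1-labeled cells into the reference as planned.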